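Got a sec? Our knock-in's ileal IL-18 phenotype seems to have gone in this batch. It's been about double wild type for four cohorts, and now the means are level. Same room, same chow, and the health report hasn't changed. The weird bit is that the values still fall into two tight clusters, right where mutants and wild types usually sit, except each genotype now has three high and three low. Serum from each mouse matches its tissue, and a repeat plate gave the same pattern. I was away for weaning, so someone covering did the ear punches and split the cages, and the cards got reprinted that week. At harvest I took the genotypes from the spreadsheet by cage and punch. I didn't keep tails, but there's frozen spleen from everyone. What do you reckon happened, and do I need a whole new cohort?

My bet is that identities got scrambled at weaning and your phenotype is intact. A lost effect wouldn't leave two tight clusters, and the matching serum and repeat plate argue against assay error. You probably don't need a new cohort.

Genotype all twelve spleens, blind to IL-18, with known knock-in, wild-type and no-template controls. A few milligrams is plenty, since excess spleen DNA and heme inhibit PCR. Meanwhile, compare the weaning records with the reprinted cards for swapped cages or misread punches.

If the six high mice are knock-ins, reanalyze using the DNA genotypes and document the correction. Don't relabel from IL-18 alone. If the spreadsheet was right, check whether the clusters follow cage, litter or sex before breeding more.

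Regenotype any living mice weaned that week too, especially future breeders.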